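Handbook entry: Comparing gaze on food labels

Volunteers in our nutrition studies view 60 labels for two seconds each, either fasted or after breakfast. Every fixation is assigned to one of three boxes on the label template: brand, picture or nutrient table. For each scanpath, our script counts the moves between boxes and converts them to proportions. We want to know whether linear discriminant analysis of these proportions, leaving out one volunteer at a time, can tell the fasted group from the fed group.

Short scanpaths can yield different hidden Markov models from different random starts, so analyses using such fits need repeating across seeds. Our proportions are counted from fixed boxes and come out identical every time, so one run suffices.

1. Cross-validate each label, learning any scaling or feature reduction from training volunteers only, to prevent leakage.
2. Repeat with group membership shuffled across volunteers about 2,000 times, to measure chance. Balanced groups should average near 50%.
3. Report mean accuracy, chance level and the permutation p-value, since rerunning would reproduce the same features.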